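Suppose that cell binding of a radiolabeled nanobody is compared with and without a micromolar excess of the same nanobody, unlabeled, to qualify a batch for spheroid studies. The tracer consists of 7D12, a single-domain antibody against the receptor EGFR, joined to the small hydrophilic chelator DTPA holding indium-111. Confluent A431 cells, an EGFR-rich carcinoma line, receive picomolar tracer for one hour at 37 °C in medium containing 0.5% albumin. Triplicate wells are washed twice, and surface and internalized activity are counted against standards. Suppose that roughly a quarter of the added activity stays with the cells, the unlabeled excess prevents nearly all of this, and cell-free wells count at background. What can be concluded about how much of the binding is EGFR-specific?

A quarter of the added activity is a large share, so I first want to know whether receptors could plausibly hold that much. A431 cells carry roughly one to two million EGFR molecules each. A few hundred thousand cells per milliliter would supply around a nanomolar concentration of receptor, and 7D12 binds with nanomolar affinity. Substantial capture of picomolar tracer is therefore reasonable, with most receptors still empty. The resulting depletion of free tracer would matter when fitting an affinity, but it changes the nonspecific estimate only slightly when that estimate is already tiny.

During an hour at 37 °C, receptors are internalized and recycled. Could the unlabeled excess lower the counts by altering the cells? 7D12 does not activate EGFR, and a monovalent binder cannot crosslink it, so wholesale downregulation is unlikely. Even then, the lost binding would be EGFR-dependent. Internalized tracer is counted, and indium-bearing fragments tend to remain inside cells. Fluid uptake samples a minute fraction of the medium and would continue in blocked wells.

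I also wonder whether the label could move or bind on its own account. Indium stays in DTPA well over an hour in culture medium, and unlabeled nanobody would not block uptake of escaped metal anyway. A small hydrophilic chelate has little tendency to enter membranes. Adsorption to plastic could be competed by excess protein, but albumin is already present at about 75 micromolar, and the cell-free wells count at background.

Strictly, competition with the same molecule demonstrates saturable binding without naming the site. Here, though, an alternative site would need enough abundance and affinity to rival the nanobody's established target on cells packed with that target, and nothing suggests one.

I am confident that nearly all the cell-associated activity is EGFR-specific, amounting to the total minus the small blocked remainder, or close to a quarter of the input. The batch can proceed to the spheroid studies.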